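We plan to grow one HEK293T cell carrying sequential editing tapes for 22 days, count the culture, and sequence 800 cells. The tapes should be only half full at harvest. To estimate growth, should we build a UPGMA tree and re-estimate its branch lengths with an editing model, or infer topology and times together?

Saturation is the usual worry, but half-full tapes still have room to record. I'm more concerned that your first option treats a guess as settled. A fit pushes the error in such a guess into whatever it can still adjust. Forcing a pollutant uptake curve through zero, for instance, turns an early burst into an inflated rate constant.

Your guess is the branching order, and only the dates can give way. Misplaced cells probably drag divisions toward the start, making the clone look fast.

Re-dating a fixed UPGMA tree can more than double inferred growth, though the evidence is thin. Infer jointly with SciPhy, fixing the origin at 22 days, and allow up to two weeks. Failing that, just multiply the UPGMA branches by 22 over the root height and fit a birth-death-sampling model. Estimate the sampling fraction, since fixing it at the counted value can also bias the net growth rate r, and compare exp(22r) with your count.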